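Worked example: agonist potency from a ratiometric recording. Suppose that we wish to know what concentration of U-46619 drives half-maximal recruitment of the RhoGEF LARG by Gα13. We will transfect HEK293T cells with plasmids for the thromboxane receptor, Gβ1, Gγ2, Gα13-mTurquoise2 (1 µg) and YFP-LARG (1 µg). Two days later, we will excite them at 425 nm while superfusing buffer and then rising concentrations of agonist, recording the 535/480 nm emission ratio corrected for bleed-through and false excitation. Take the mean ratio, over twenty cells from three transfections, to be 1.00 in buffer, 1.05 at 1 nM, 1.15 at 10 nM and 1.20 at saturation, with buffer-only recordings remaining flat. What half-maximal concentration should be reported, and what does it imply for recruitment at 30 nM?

We start by subtracting the baseline. The full response is 0.20, so 1 nM gives 25% and 10 nM gives 75%. These lie symmetrically about the midpoint on a logarithmic axis, putting it at √10, or about 3.2 nM, with a Hill slope close to one.

Could stimulation change the ratio without specific binding? Overexpressed fluorophores can give bystander FRET, but a constant contribution disappears into our baseline. Changes in cell shape largely cancel in the ratio, and flat buffer recordings argue against drift. Extra crowding as LARG reaches the membrane would itself follow recruitment. To move our midpoint substantially, an artefact would need to supply much of the 20% rise with a different dose dependence. That is unlikely for a saturable nanomolar response between known binding partners.

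We might also worry that the ratio isn't strictly linear in binding, since donor emission falls as acceptor emission rises. With a total change of 20%, this shifts the midpoint by at most about 20%, and probably less.

We should report an EC50 of about 3 nM under these expression conditions. At 30 nM, we expect 30/(30 + 3.2), or about 90% of maximal agonist-evoked recruitment, corresponding to a ratio near 1.18.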